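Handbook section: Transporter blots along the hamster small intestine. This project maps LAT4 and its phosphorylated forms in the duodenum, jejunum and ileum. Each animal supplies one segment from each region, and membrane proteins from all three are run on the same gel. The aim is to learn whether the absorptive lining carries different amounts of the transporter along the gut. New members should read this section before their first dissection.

Isolate villi from washed tissue with cold EDTA. Scraping is quicker, but can degrade LAT4 beyond use, probably by exposing broken cells to digestive enzymes.

1. Chill calcium- and magnesium-free PBS to 0–4°C and add protease and phosphatase inhibitors, to protect the protein and its phosphates.
2. Slit each segment, wipe away mucus, and shake 1–2 cm pieces through three 20 mL washes. This matters most, because it removes enzymes while cells are whole.
3. Rotate for 30 minutes in PBS with 2 mM EDTA to loosen the epithelium, then drain.
4. Invert in fresh PBS five times gently, then in another portion 15 times vigorously. Inspect both, because release varies.
5. Pellet the villi at about 400 × g for five minutes. Rinse and spin more gently to remove debris.
6. Only now sonicate, with inhibitors. Clear at 2,000 × g for 15 minutes, then collect membranes at 100,000 × g for one hour.
7. Pilot each region, checking for full-length protein and fragments, because the supporting experience is qualitative and comes from mice. Do not use these fractions to study crypts.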